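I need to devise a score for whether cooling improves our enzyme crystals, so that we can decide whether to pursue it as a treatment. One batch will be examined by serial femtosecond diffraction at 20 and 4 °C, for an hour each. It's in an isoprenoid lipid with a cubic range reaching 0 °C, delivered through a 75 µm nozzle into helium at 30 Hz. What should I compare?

The treatment acts on the carrier as well as on the specimen. If a carrier's flow changes, the amount presented to the instrument can change, and quantity can pass for quality. Here the lipid determines how many crystals each pulse meets. More cold hits could persuade me that the crystals had improved, while a lower indexed fraction could persuade me that they'd suffered, with identical crystals in both runs.

The particular behaviour to allow for is that this phase, while still cubic, can extrude wider in the cold and form lumps rather than being knocked off by the pulses. It probably gets stiffer. The evidence is slim, but hits can about double, with multiple-crystal shots the likely reason that proportionally fewer index. The cold hour would still supply more indexed patterns, so even its merged statistics would have an unfair advantage.

I'll therefore draw equal numbers of indexed patterns at random from the two runs and process them identically. I'll also average dozens of beam-on stream diameters at each temperature and search the unindexed hits for overlapping lattices, to see whether delivery accounts for the changed rates. The score itself will rest on resolution and merging statistics from the equal-sized sets.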